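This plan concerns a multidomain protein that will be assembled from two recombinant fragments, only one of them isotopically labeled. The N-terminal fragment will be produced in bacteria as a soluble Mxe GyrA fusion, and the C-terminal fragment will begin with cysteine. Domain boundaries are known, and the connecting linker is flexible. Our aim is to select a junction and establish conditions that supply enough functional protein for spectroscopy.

Standard practice would end the fragment at Lys, Arg or Gln because these rank well for cleavage, but that overlooks hydrolysis before harvest. At 25–37 °C, such junctions can waste nearly half the fusion. We will instead judge constructs by the whole process:

Usable yield = amount expressed × proportion intact × proportion thiolyzed × proportion ligated.

1. Our main decision is to place Gly directly before the intein, using a native residue or a tolerated substitution. Gly generally limits loss in the cell to roughly a tenth while allowing good recovery. This expectation has a narrow basis and other labs' findings are mixed, so we will test it and prepare a second junction.
2. Unlabeled cultures will be induced at 25 °C for about six hours. On a thiol-free gel, each band's intensity will be divided by its mass, and loss calculated as free intein/(free intein + fusion).
3. High loss will prompt a different junction or expression at 18 °C. Because cooling reduces production, the deciding measure will be intact fusion per liter.
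4. Following thiol-free binding to chitin, the fragment will be released with 200 mM MESNA in strongly buffered HEPES, pH 7.4, over a minimum of 12 hours at room temperature. Beads will be examined for residual fusion, and the eluate for the thioester's 124 Da mass increase.
5. The cysteine partner will be checked separately. If it comes from an Ssp DnaB fusion that cleaves during growth, we will expose the cysteine with a protease instead.
6. Pilot ligations will approach 1 mM where solubility allows. For a homodimer, efficiency will be squared to estimate the fully ligated fraction. Unreacted fragments will be recovered for another round.
7. Isotope will be purchased only after the product passes a functional assay.

If soluble fragments still ligate poorly, we will consider split-intein trans-splicing in vitro, accepting that it may alter several linker residues.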